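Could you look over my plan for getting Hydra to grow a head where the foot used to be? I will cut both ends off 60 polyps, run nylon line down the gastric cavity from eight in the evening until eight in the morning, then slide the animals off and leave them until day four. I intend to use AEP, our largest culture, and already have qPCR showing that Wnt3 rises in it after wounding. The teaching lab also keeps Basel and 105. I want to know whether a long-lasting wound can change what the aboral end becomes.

Make two changes before you start: borrow the Basel animals, and cut off the oral half when the line comes out. As written, your plan will probably give few or no aboral heads.

Basel and 105 form ectopic oral structures after prolonged transverse wounds, whereas AEP does not. All three induce Wnt genes, so your Wnt3 result cannot tell you that your stock is suitable. Switching strain is not enough, however. The oral cut starts rebuilding a head and suppresses head formation at the other end, probably because it regains its inhibitory ability first.

1. At eight in the evening, amputate the head and foot from Basel polyps and thread each one lengthwise immediately, holding both cuts open.
2. At eight in the morning, remove the line and cut off the oral half. Keep the aboral half, and keep track of which end is which.
3. Leave a comparison group without this second cut. In another, withdraw the line immediately but still make the morning cut, so that only wound duration differs.
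4. For a positive control, impale Basel lacking head and foot transversely for 12 hours. For a negative control, impale intact animals.
5. Four days after injury, count aboral tentacles per animal, including single ones. A head at the oral cut is normal regeneration and does not count.
6. Use the frequency in this pilot to decide whether 60 animals is enough.

If you hope to use AEP later, put some through the same steps. Its failure after lengthwise threading is an extrapolation from limited evidence on transverse wounds, so it is worth checking directly. If Basel makes aboral heads and AEP does not, suspect the strain before your threading.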